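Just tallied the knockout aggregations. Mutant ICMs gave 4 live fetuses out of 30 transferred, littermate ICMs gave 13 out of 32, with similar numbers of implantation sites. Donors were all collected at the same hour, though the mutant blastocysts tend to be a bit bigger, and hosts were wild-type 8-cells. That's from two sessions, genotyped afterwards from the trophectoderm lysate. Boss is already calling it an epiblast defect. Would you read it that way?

Not yet. The difference (13% versus 41%, Fisher's p about 0.02) deserves following up, but it comes from two sessions, and embryos sharing a recipient aren't independent. Similar implantation says little about the donors, because the host supplies the trophectoderm.

I'd consider these explanations in order:

1. The mutant ICMs may be more advanced. Collection at the same hour doesn't match stage, and bigger blastocysts may already have a primitive endoderm layer. If that lands facing away from the host, it stays outside in place of trophectoderm, and the embryo can implant but then fail. Check any aggregate photos for exposed donor cells, then count cells and stain fresh blastocysts for NANOG and GATA4.
2. The mutation may alter primitive endoderm formation or adhesion, impairing incorporation even at the same stage. Injecting dissociated epiblast cells into hosts would bypass that.
3. The epiblast may really be defective. However, wild-type host cells can often compensate, so you might expect surviving fetuses with little mutant contribution. Check chimaerism in your four survivors if you have tissue.

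I'd repeat over at least three sessions with labelled, stage-matched early blastocysts, collecting a few hours sooner. If any ICMs already have an endoderm layer, place it against the host, using a live reporter to find it. Score enclosure blind, transfer genotypes separately and examine donor contribution at E6.5 to E7.5. If the gap disappears, stage was the likely cause. If well-incorporated mutants still give a depleted or abnormal epiblast, your boss has a good case.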